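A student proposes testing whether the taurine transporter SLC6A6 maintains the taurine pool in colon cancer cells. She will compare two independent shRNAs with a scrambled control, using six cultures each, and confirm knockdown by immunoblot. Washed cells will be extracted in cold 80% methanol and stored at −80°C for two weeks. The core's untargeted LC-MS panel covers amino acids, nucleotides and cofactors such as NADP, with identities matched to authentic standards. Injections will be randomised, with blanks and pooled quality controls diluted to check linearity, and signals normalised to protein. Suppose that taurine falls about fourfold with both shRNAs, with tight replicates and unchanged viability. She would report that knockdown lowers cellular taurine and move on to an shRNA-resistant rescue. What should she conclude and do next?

The reported value is a taurine peak area divided by protein. It represents the cellular pool if taurine stays in the cells during washing, survives extraction and storage, and gives a proportional signal under the correct identity. An artefact would have to alter one of these steps about fourfold, specifically in both knockdowns.

Washing can release taurine, particularly if cells swell, but all groups receive the same handling and unchanged viability gives no hint of leakier membranes. Carryover from medium should be small after washing and similar across groups. Storage might matter for a labile redox cofactor, but taurine is very stable and extracts well into aqueous methanol. Its precursor hypotaurine can oxidise to taurine, yet extensive conversion at −80°C is unlikely, and taurine is usually much the larger pool.

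At the instrument, an authentic standard supports the identity, blanks address background, randomisation addresses drift, and the dilution series tests proportionality. Sample-specific ion suppression remains conceivable, but the extracts share one cell background, and nothing suggests a matrix difference large enough to mimic this result. Normalisation would explain it only if protein were badly misestimated, which would shift most of the panel together and be obvious in the existing data.

The biological attribution is also reasonable. Two independent shRNAs are unlikely to share an off-target effect on taurine, and the immunoblot confirms loss of the intended protein. SLC6A6 is known to concentrate taurine inside cells, and culture serum normally supplies it, so both the direction and the size of the change are plausible. The measurement does not establish uptake rate or any consequence for tumour growth, but the proposed claim involves neither.

No alternative fits the facts nearly as well as a real fall in the pool. She can conclude with good confidence that SLC6A6 knockdown lowers cellular taurine about fourfold under these culture conditions. The shRNA-resistant rescue is the right next experiment and should proceed as planned, with taurine expected to return towards the control level.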